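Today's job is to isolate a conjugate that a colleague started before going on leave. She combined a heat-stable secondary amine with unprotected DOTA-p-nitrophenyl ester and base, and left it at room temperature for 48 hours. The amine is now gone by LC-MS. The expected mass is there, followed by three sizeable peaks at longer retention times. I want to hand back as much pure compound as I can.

If I collect only the expected peak, I may throw away much of her compound. The later peaks could be conjugate bearing one, two or three extra p-nitrophenyl groups on the chelator, so I will look for masses 121.02, 242.04 and 363.06 above the product. Such groups come off with heat. If I find them, I will stir the mixture at 70 °C for about 3 hours while it is still basic, before any evaporation or acid. Once LC-MS confirms that those peaks have collapsed into the product, I can run the HPLC.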